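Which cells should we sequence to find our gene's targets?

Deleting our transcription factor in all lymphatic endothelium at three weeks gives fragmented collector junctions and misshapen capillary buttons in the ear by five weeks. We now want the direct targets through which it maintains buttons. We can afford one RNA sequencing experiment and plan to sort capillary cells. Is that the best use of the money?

Hold the order until you know that the factor acts in capillaries. Damaged collectors can, unaided, derange buttons in the capillaries feeding them within two weeks, so your expression changes could largely be secondary.

Delete in collectors alone, confirm capillary sparing with a reporter, and compare buttons with tamoxifen-treated control littermates. If the defect persists, prioritize collectors for sequencing, although a capillary role remains possible. Choose capillaries if sparse deletion disturbs their buttons while collectors stay healthy. The indirect effect rests on limited imaging evidence, so test it for your gene.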